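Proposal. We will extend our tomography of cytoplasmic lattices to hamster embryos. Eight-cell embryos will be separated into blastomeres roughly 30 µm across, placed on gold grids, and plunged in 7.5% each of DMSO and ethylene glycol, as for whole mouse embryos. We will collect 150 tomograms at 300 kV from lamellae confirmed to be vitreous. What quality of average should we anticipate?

Review. The freezing conditions come from a much larger object. A margin of protection that grows in this way is easily overlooked, since checking that damage is absent says nothing about the price of preventing it. Here the price is contrast: cryoprotectant makes protein harder to distinguish from solvent, and particles harder to align. I would anticipate good ice, but probably a poorer average than these tomograms could deliver. The size of the shortfall cannot be predicted.

Please add a pilot that lowers the dose until vitrification fails. Single 6/8-cell mouse blastomeres need only 2.33% of each agent, whereas 1.75% falls short. The hamster threshold may differ, so test both values and 3.5%, using well-spaced cells and a first step of 3 minutes at 1.75%. Judge contrast at equal thickness and defocus, and commit the 150 tomograms to the lowest dose that vitrifies reliably.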